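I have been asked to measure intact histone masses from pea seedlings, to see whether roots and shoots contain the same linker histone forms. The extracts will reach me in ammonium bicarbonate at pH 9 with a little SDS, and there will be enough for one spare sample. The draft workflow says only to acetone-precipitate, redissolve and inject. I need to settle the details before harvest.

My answer depends on trusting an absent H1 peak. In basic detergent buffer, acetone precipitation hides calf thymus H1 and creates +98 Da satellites. That knowledge is preliminary, with no numbers attached, and I can't assume that pea histones either share or escape the problem.

So the spare gets split. Half follows the draft, and half goes into trichloroacetic acid (TCA), which holds on to H1. Per 100 µL, that means 33 µL of 100% (w/v) TCA added dropwise, 30 minutes on ice, and a 10-minute spin at 10,000 g. Two washes with 500 µL of ice-cold acetone follow, each spun for 5 minutes at 16,000 g, then air-drying. Every spin is at 4°C. Since TCA favors H1, I won't quote histone proportions.

A gel of input, pellets and supernatants will show where H1 goes, and intact spectra will reveal satellites. If both halves misbehave, I'll examine common steps, including the washes. If both are clean, the draft stands. If only acetone fails, roots and shoots both get TCA.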